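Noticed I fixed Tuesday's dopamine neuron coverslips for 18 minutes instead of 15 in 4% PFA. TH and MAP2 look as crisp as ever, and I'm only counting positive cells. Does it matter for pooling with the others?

No, go ahead and pool them. Both times are within the usual 10 to 20 minutes for 4% PFA, and with TH and MAP2 looking normal, three extra minutes shouldn't change which cells count as positive. Use your usual scoring criteria and jot the time in your notebook.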